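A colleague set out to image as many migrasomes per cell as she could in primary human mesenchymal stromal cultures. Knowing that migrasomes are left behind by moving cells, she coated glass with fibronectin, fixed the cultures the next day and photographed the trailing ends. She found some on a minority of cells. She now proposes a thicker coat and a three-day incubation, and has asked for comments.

The most useful change would be to try poly-L-lysine. Her reasoning misses that these cells need not go anywhere to make migrasomes, since a receding edge also leaves fibres. Poly-L-lysine probably grips those fibres better, and it tends to give higher counts than fibronectin, collagen IV or laminins. Extra fibronectin is unlikely to recruit more cells, while three days gives migrasomes time to come loose.

She should coat at 5 µg/cm², for instance by spreading 0.1 mL of 50 µg/mL on each square centimetre. Well-separated cells at passages 3–5 should be fixed with paraformaldehyde at around 24 hours and stained with fluorescent wheat germ agglutinin, with a subset verified by TSPAN4. Her photographs must include the entire outline of each cell.

Because this preference rests on slim evidence from marrow cells, she should run fibronectin alongside at the same density. Median counts from over 50 cells per coating, in each of three independent experiments, will show whether it holds. Fibronectin remains appropriate if she later needs trails or a natural matrix.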